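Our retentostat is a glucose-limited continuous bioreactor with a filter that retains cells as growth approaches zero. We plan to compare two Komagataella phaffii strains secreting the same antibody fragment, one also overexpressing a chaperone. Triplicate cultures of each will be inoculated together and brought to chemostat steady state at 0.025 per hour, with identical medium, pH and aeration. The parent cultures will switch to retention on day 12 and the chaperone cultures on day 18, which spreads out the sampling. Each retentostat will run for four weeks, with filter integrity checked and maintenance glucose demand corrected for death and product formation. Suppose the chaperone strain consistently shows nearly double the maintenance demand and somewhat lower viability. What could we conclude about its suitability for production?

Nearly double the maintenance demand sounds like the price of making extra chaperone, and protein folding does consume ATP. But is the strain the only difference between these cultures? Medium, pH and aeration match. Could escaping or dead cells distort the estimate? Either would upset the balance between glucose consumed and living biomass, but filter checks and the death correction address them. Glucose spent on extra product is also accounted for.

That leaves the switch on day 12 versus day 18. Can six days matter at steady state? At 0.025 per hour, doubling takes about 28 hours, so the parent receives up to about ten generations of slow growth and the chaperone strain about sixteen. Five extra generations are too few for a typical new mutation to take over. However, constant biomass and residual glucose do not guarantee a constant cell state. Slow, glucose-limited growth in K. phaffii can trigger a switch towards elongated, pseudohyphal cells, involving flocculin genes, and that state can persist. Such a change needs no mutant to sweep through, so roughly seven versus eleven volume changes could leave quite different populations.

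Would four weeks of retention erase the difference? I doubt it, because division almost stops and the filter keeps the starting cells inside. Any differences in shape, stress tolerance or energy use could carry into the maintenance and viability estimates. I cannot say that this would produce a doubling, but every chaperone culture has the longer history, so consistent triplicates cannot separate it from genotype. Nor does maintenance near zero growth measure antibody fragment yield in a production run.

We could not conclude that the chaperone strain is a worse producer. I am sure the comparison is confounded, though unsure how much of the gap that would explain. I would switch both strains after the same chemostat duration, staggering inoculations if sampling must be spread out, and check morphology at the switch. Until then, the strain should stay in contention.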